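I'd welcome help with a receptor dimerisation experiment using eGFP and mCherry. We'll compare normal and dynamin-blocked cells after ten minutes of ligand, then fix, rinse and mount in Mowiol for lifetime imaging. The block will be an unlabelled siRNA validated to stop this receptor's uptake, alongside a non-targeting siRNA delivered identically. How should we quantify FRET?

Most people would ask whether uptake really stops, but your validation covers that.

I would look instead at whether the treatment brings anything luminous into one group. Light from a second source merges with the donor's decay and, if short-lived, reads as energy transfer. The dynamin inhibitor dynasore can do this even after fixation and washing, shifting apparent eGFP lifetime from about 2.0 to 0.7 ns, beyond reliable repair by a matched reference. But that requires a fluorescent additive. Unlabelled RNA doesn't emit in these channels, and your groups share the same delivery reagent.

Use the standard calculation. Put donor-only cells for each siRNA in every plate row, and image them with the same settings as the cells carrying both tags. Calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor, then compare efficiencies across independent transfections.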